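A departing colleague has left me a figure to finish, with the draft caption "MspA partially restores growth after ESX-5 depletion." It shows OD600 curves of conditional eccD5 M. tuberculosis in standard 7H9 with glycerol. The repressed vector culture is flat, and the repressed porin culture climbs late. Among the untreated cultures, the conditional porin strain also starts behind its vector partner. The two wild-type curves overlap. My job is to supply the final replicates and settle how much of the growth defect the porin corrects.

The untreated porin strain should not be trailing its vector partner. That gap points to metal sensitivity in the conditional background, which overlapping wild-type curves cannot rule out. Perhaps imperfect ESX-5 activity leaves cells unable to handle what MspA admits, though that is unproven. More replicates in 7H9 could simply reproduce an underestimate.

My first instinct is to drop copper, but the zinc is inhibitory by itself too. Both must go. I will weigh out a base lacking those two and iron, with 0.5% glycerol, 0.01% tyloxapol, and no albumin or Tween. I expect thinner cultures and can restore 40 mg/L ferric ammonium citrate if necessary.

I will rerun all eight conditions from washed cells at OD600 0.01 with identical antibiotics. Repressed arms get 100 ng/mL anhydrotetracycline from three days beforehand, refreshed weekly. Single-metal additions at 7H9 levels will show what our strain tolerates.

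The caption changes if the repressed porin culture now keeps pace with unrepressed controls and needs glycerol, while the repressed vector stays flat. EccD5 must also remain depleted, and the envelope lipid PDIM must be present.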